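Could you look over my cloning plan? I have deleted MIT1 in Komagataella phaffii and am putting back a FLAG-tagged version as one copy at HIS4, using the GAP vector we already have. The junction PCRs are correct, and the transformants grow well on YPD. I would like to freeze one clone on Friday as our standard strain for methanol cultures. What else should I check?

Expect that clone to grow slowly on methanol, with weak AOX1 and DAS expression. Native MIT1 rises sharply on methanol, whereas GAP-driven supply can fall, so growth on YPD does not show complementation.

Build verified one-, two- and possibly three-copy strains, plus a tagged native-promoter control. Compare MIT1 and target transcripts before the shift and hourly for four hours, then follow growth and supernatant formaldehyde for several days. Freeze the lowest dosage matching control growth and formaldehyde clearance. Two copies may suffice, but keep the native promoter if you need a normal response to methanol concentration.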